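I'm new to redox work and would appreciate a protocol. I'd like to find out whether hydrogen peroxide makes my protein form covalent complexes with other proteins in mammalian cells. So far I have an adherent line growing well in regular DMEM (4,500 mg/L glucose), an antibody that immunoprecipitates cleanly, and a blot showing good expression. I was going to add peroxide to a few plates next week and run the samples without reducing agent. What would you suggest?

Establish a low-glucose culture now, and give it peroxide in that same medium, side by side with your regular cells. Regular DMEM alone could hand you a false negative. With p53 in HEK293T cells, growth medium can make the difference between barely any complexes and a signal comparable to diamide's. Abundant glucose is thought to keep NADPH available for removing disulfides. Simply rinsing regular cells into PBS for the dose is no substitute.

1. Prepare DMEM with 1,000 mg/L glucose, 10% fetal bovine serum and 2 mM glutamine. Switch some plates several days ahead and others the night before, as the best interval has not been determined.
2. Reserve untreated plates in each medium. They tell you whether lowering glucose oxidizes the protein unaided.
3. Apply a range of H2O2 doses, and give separate plates diamide, beginning around 200 µM. Favor short exposures. For p53, the diamide response is strongest at roughly 15 minutes and has mostly passed by 60.
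4. Trap the thiols before breaking the cells, using 100 mM N-ethylmaleimide in PBS at 37°C for five minutes. Add 100 mM iodoacetamide to your lysis buffer.
5. Immunoprecipitate, because the oxidized share may be small. Load each sample with and without reducing agent, and look for defined larger species that revert to monomer.
6. If diamide alone succeeds, confirm peroxide exposure with a phospho-CHK2 blot. Then generate peroxide steadily with glucose oxidase, or inhibit thioredoxin reductase with auranofin. For p53, the first is weaker than diamide and the second yields different bands.

Your protein may not need low glucose, since 2-Cys peroxiredoxins and FOXO factors form disulfides readily without it. This advice comes from limited evidence on one tagged, overexpressed protein in one line, with no direct test of NADPH's role. Running both media will show which case you have. Whatever you find, give the glucose concentration when you report it.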